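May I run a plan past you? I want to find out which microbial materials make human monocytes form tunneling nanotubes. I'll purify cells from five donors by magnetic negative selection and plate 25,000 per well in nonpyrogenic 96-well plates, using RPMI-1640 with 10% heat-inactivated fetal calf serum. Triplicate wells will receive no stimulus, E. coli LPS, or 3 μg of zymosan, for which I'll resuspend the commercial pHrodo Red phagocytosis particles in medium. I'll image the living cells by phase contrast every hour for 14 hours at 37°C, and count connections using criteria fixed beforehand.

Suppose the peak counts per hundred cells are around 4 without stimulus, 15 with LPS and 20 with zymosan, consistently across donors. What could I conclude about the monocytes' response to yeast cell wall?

You could conclude that zymosan, a yeast cell wall preparation, makes human monocytes form nanotube-like connections, reaching about five times the unstimulated count. At these doses, its effect is at least comparable to that of LPS.

The comparison is a sound one. Each donor supplies their own baseline, negative selection leaves the cells largely untouched, and your counting rules are fixed in advance. It also makes biological sense, since monocytes recognize zymosan through dectin-1 and TLR2. Assuming 100 to 200 μL per well, you have 15 to 30 μg/mL, which is a properly stimulating dose.

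I do ask myself whether endotoxin on the particles could be responsible, since they're sold for phagocytosis assays and monocytes in serum are very sensitive to LPS. How much would it take? A trace could cause some activation, but here it would have to outdo your deliberate LPS treatment. If that is a usual dose of tens of nanograms per milliliter or more, it's already near saturation. Even reaching 10 ng/mL would take roughly 1 to 2 ng of LPS in your 3 μg of particles, or several thousand endotoxin units per milligram. That would be gross contamination for a commercial product made from yeast, which produces no LPS, and the zymosan itself would also have to be doing almost nothing. Any endotoxin in the serum or medium is shared with the untreated wells. So I don't think it's a credible explanation for the response.

I'd average the triplicates and compare conditions within donors, giving five biological replicates. You can then report peaks of about 4, 15 and 20 connections per hundred cells alongside the time courses, as evidence that both bacterial LPS and yeast cell wall particles induce these structures.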